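GFP with every lysine replaced accumulates poorly in yeast, possibly because it misfolds. I read that the replacement is intended only to stop copies stalled on ribosomes from being marked for destruction, letting them aggregate. The reporter ends up showing too little aggregation, perhaps partly because so little survives.

Next I read about a DNA-copying enzyme whose customary loop deletion also clips off a hinge residue that holds the DNA. The enzyme falters and the loop gets the credit, until adding back the hinge revives it. One design conceals an effect and the other exaggerates one, but both sacrifice more than intended.

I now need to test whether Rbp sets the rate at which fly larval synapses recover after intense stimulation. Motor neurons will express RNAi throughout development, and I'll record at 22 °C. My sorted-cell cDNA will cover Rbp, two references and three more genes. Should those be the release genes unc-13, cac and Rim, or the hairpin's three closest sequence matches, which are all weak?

My design also counts on a single change staying single, although shared machinery lets damage spread. Rbp is what I mean to remove, like the lysines or loop. Its partners are what I need to keep, like GFP's abundance or the hinge. My error would resemble the enzyme's, with slow recovery charged entirely to Rbp. However, I can't simply redraw a boundary, because the neuron itself may be lowering the partners.

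I'll choose the release genes. Rbp RNAi reduces all three, unc-13 mRNA by around half, so clean results for sequence matches couldn't establish that only Rbp had changed. I'll compare against a non-targeting hairpin with the same driver and insertion site, and verify decreases by immunostaining. If partners fall, I'll describe a combined knockdown, use a non-overlapping hairpin to address off-target silencing, and restore Unc-13 to test its share of the recovery defect.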